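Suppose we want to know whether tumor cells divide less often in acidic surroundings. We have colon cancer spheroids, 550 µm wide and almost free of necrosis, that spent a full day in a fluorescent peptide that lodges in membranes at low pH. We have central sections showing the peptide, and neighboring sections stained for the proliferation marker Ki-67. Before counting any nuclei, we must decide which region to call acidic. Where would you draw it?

You might pick the labeled edge, assuming that the peptide barely reaches the middle. But after 24 hours with 2 µM pH-low insertion peptide variant 3, acid-dependent retention wins over limited penetration. Expect a moderate, nonspecific rim, a trough around 50-100 µm deep, and a much brighter core. Count your acid-exposed nuclei beyond that trough, where the probe rises and the non-inserting control, K-pHLIP, does not. Choosing the fast-dividing edge could reverse your conclusion. Plot both depth profiles first, because this pattern is established in only one cell line.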